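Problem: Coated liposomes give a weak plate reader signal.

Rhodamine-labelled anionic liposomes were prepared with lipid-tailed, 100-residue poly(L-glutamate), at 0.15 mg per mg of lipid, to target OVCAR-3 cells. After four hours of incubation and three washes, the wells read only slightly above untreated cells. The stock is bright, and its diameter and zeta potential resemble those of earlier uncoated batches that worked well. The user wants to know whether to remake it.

Likely cause: The coating may be blocking the binding that plain liposomes already have, so an identical batch is unlikely to help. Crowded poly(L-glutamate) chains tethered by one end probably form a hydrated brush. Expect roughly tenfold less association, even with normal size and charge.

Check: Plate uncoated liposomes at your normal dose alongside coated ones at 1, 3, 10 and 20 times that amount. Subtract the untreated reading, then divide by dose and particle brightness. Within the linear range, the coated value divided by the uncoated value is the relative association, r.

Remedy: Try about 1/r times the dose, provided the series shows recovery with acceptable viability and wash background. If the signal levels off too low, omit the polymer or adsorb it over poly(L-arginine), which can give about ten times the uncoated association.

Limits: Both tenfold estimates rest on a single ovarian cancer line. Some tethered polymers help, as hyaluronan can in CD44-rich liver cancer cells, so test every polymer and attachment against uncoated particles in your cells.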